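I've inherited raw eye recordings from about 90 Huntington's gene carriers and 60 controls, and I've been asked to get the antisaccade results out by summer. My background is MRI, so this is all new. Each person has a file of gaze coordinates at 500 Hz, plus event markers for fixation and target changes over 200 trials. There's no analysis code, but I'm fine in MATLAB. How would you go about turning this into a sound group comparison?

I'd build one automated pipeline, validate it blind to group, and make direction error rate the primary outcome. First confirm the screen geometry, marker meanings, whether fixation disappears before the target and whether prosaccade trials are mixed in.

- Convert gaze to degrees, mask blinks with about 50 ms either side, and calculate velocity with a Savitzky-Golay filter of around 20 ms.
- Detect saccades at about 30 degrees per second, and score the first exceeding 2 degrees after target onset.
- Exclude trials with poor fixation, blinks around onset, or latencies outside roughly 90 to 1,000 ms. Check that this ceiling doesn't penalise slow carriers.
- Extract error rate, median correct latency and the proportion of errors corrected.

Hand-score a few hundred trials across both groups, including the messiest recordings, then freeze the settings. Overlaying each person's traces by target side quickly exposes flipped signs and timing mistakes.

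Use fitglme for a binomial model of errors, with group, age, sex and any site variable, plus a random intercept per person. Model log latency similarly with fitlme. Separate premanifest from manifest carriers, since pooling can disguise how early deficits appear, and use CAG-age product score to examine disease burden.

Error rate mixes reflexive glances, lapses of the rule and how soon people respond. To help separate these, plot each group's pooled accuracy against time from target to saccade, restoring responses under 90 ms. Count errors as lapses only after that group's curve levels off. Error timing varies between tasks and the separation may not be clean, so check that you have enough early responses and a clear plateau.

As with motion in MRI, data loss tends to track severity, so report exclusions by group and repeat the analysis without the poorest recordings.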